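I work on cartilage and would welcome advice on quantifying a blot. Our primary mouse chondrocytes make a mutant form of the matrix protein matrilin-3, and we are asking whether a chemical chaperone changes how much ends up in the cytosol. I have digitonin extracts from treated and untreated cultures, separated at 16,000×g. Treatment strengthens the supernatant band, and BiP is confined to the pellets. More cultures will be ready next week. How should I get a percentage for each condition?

Normally one would divide supernatant signal by the total, but that counts vesicle cargo as cytosolic. Transport vesicles remain suspended at 16,000×g despite a clean BiP blot, so your ratio is a ceiling on free protein extracted. Treatment might simply increase trafficking.

Next week, recentrifuge part of each supernatant at 100,000×g for 30 minutes at 4°C and verify ERGIC-53 removal. Immunodeplete both supernatants without detergent, alongside an irrelevant antibody, since only exposed matrilin-3 can be captured. After matching cell equivalents, express the cleared supernatant as a percentage of itself plus both pellets.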